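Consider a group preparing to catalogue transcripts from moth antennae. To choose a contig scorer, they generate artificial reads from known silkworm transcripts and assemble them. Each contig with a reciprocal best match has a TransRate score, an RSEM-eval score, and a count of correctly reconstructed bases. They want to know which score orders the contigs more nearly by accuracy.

Start with accuracy. With c correct bases, contig length L and transcript length T, precision is c/L and recall is c/T. Their harmonic mean is F = 2c/(L + T), which involves no other contig.

Read support does involve other contigs. If A lies within B, every read fitting A also fits B, and probabilistic assignment can drive A's share to zero. Its score then falls to the bottom while F stays unchanged.

The data thus mix read-supported contigs with redundant ones ranked low regardless of accuracy. A Spearman correlation reflects both groups, and because the tools rank them differently, the redundant group can change the sign of D = ρ(TransRate, F) − ρ(RSEM-eval, F).

It follows that D must be calculated twice: on all matches, and after excluding contigs bottom-scored by either tool. Use TransRate's minimum and initially RSEM-eval ≤ 0, verifying containment and assigned reads.

Since exclusion depends on the tested scores, the second D cannot replace the first. Report both with paired bootstrap intervals. Opposite signs mean there is no overall winner.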